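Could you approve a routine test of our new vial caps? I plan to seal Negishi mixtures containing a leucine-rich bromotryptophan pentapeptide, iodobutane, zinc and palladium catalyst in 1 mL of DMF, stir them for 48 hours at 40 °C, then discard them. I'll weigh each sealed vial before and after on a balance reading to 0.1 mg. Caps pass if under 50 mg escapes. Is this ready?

Most people would query the weighing precision, but your balance easily resolves that limit.

What catches my eye is a greasy substrate in a liquid that may not dissolve it. Undissolved material can starve a reaction, which is probably why such peptides stall and lose bromine in neat DMF, and why DMF-rich mixtures with DMSO are preferred for making product.

That could happen in your vials, but it misleads only when the answer depends on what the peptide becomes. Solid, coupled or debrominated, it still sits on the balance. Go ahead in DMF, letting the vials return to room temperature before you reweigh them.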